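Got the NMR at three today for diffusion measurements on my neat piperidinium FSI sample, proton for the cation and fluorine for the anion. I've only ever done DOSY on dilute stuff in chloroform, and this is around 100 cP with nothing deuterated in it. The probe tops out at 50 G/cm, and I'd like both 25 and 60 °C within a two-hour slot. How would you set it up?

Run it unlocked with a stimulated echo and much longer gradients than in chloroform. Expect roughly 1 to 2 × 10⁻¹¹ m²/s at 25 °C and three to five times that at 60 °C, both reachable with 50 G/cm.

1. Beforehand, fill a dry tube to about 4 cm and cap it well. A 3 mm tube reduces both convection and radiation damping.
2. Equilibrate at 25 °C for ten minutes, turn the lock and sweep off, tune both nuclei and shim on the proton signal.
3. Use low receiver gain, calibrate the 90° pulses and estimate T1 from an inversion null. FSI appears near +52 ppm, outside many default fluorine windows, so center on it.
4. With bipolar gradients (ledbpgp2s on Bruker), start at Δ = 300 ms and total δ = 6 ms, meaning p30 = 3 ms, provided your probe's pulse and duty limits allow it. Fluorine needs about 13% longer Δ for equal diffusion.
5. Compare spectra at 5 and 95% gradient, adjusting Δ until 5 to 10% of the signal remains. Collect 12 steps with 8 or 16 scans and a recycle time of about three T1, roughly ten minutes per nucleus.
6. By 3:45, go to 60 °C, wait fifteen minutes, then retune and reshim. Use the convection-compensated double stimulated echo (dstebpgp3s), starting at Δ = 120 ms and δ = 5 ms, and check the attenuation again.
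7. Repeat the hot proton run with Δ doubled and gradients reduced by 30%. A higher apparent D indicates convection, so increase the gas flow or shorten the sample, and fall back to 40 °C if it persists.

Leave ten minutes for cooling. Fit peak integrals to the Stejskal-Tanner equation for the sequence used, rather than reading the DOSY plot. All the cation peaks should agree within a few percent.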